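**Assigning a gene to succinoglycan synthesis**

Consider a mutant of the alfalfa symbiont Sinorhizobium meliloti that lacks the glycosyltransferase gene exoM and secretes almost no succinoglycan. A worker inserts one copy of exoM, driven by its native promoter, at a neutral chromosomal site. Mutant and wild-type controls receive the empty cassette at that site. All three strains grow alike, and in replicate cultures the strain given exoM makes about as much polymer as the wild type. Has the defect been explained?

The restored gene is present in one copy under its own promoter, so its expression should be near the natural level. The ordinary comparison of three strains is appropriate.

More care is needed when a glycosyltransferase is supplied from a multicopy, inducible plasmid such as pBAD18. There, leakage can be sufficient for rescue, and full induction can sometimes reduce polymer to the mutant's level. One then reads uninduced cultures first and induces the construct in the wild type to look for harm. This strain has neither extra copies nor an inducer to adjust, so those additions would serve no purpose.

Proceed in the usual way. Take measurements from the same growth phase, divide succinoglycan by cell density, and calculate percent rescue as 100 × (C − M)/(W − M). In this expression, C is the restored strain, while M and W are the mutant and wild type with empty cassettes. Report the variation among independent cultures. A value consistently near 100, together with normal growth, supports the straightforward conclusion that losing exoM caused the defect.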